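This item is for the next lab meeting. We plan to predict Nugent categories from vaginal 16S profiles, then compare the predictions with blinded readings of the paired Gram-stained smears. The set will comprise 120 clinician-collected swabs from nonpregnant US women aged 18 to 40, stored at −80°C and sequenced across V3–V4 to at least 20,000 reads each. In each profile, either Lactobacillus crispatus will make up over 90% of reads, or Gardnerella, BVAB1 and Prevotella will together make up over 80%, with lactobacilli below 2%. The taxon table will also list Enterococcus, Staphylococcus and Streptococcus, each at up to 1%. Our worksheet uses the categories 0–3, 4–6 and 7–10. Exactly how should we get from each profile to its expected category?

My first thought is that the two profile types should fall at opposite ends of the scale, but Nugent scoring counts shapes rather than taxa, so I need to see whether the translation holds. Large Gram-positive rods contribute 0 to 4 points as they become scarcer, small Gram-variable or Gram-negative rods contribute 0 to 4 as they increase, and curved rods add 0 to 2.

Could a Lactobacillus-dominated sample be misread? That happens with L. iners, which can stain variably and look short, but L. crispatus forms the classic large rods. I would expect 0 + 0 + 0 = 0, or a few points more if some small rods are present.

In the other group, Gardnerella and Prevotella supply the small rods, so absent lactobacilli and abundant small rods give 4 + 4 + 0 = 8. I wonder about BVAB1, since it is not Mobiluncus, but it is a curved rod and the reader scores its appearance. It could raise the total to 4 + 4 + 2 = 10, which is the same category.

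Do Enterococcus, Staphylococcus and Streptococcus matter? Gram-positive cocci are not scored, and at up to 1% each they are unlikely to confuse a reader. Nor should frozen storage, primer bias or sampling noise at 20,000 reads reverse such lopsided profiles.

I also have to remember that reads are proportions, whereas smears give counts per field. A dense smear with a few lactobacilli might score 2 + 4 + 0 = 6, and a sparse smear could also drift into the middle. That could produce occasional mismatches, but these profiles give me no sound way to pick them out beforehand.

I would therefore assign 0–3 to every profile with over 90% L. crispatus, and 7–10 to every profile with over 80% combined Gardnerella, BVAB1 and Prevotella and under 2% lactobacilli. I would ignore the minor cocci and predict 4–6 for none. I am confident that the large majority of the 120 blinded readings will agree.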